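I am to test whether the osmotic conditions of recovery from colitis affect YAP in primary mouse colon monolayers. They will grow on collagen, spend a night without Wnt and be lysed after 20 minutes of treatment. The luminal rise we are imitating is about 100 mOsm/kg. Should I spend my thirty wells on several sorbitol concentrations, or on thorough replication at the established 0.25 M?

A single strong dose would leave me extrapolating downward. Cells can handle gentle and severe insults by separate routes with opposite outputs, and replication at one point cannot expose that.

My tissue's equivalent is only 0.1 M. In transformed lines, that can reduce YAP phosphorylation through OXSR1 and raise target transcripts, while 0.2 M upward increases phosphorylation. At 0.25 M I might get a precise answer with the wrong sign. For primary cells this is only a suspicion, especially as findings vary between labs.

I'll take the series: 0, 0.05, 0.1, 0.2 and 0.4 M, at matched density and volume. Three wells per dose will go to phospho-S127 over total YAP, and three to CTGF and CYR61. I'll treat 0.4 M as the contrast and base statements about recovery on 0.1 M.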